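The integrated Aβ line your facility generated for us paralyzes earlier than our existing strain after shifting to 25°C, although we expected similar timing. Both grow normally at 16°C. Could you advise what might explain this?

The likeliest explanation is that the new line makes more Aβ. Independent integrants differ in copy number and insertion site, so even identical constructs often give different timing. Normal growth at 16°C fits this, because expression stays low until the upshift.

We suggest checking the following, in order:

1. Compare the constructs and markers in the strain records. Rollers (rol-6) tend to paralyze later than lines carrying the same construct with intestinal GFP. If your existing strain rolls and the new one has GFP, that may explain some or all of the gap. Check against an established GFP line with the same Aβ construct.
2. Compare expression. Collect both strains before upshift and at a matched time before either paralyzes, using three independent samples. Measure Aβ by RT-qPCR or a western blot with an antibody such as 6E10. Higher levels in the new line would support a dosage effect, and genomic qPCR will show whether copy number contributes.
3. Confirm the stage at upshift. A small difference in growth rate is easy to miss and can move the curve. Use a two-hour egg lay and shift both strains as L3 larvae, on the same plate batch and shelf.
4. Check whether the existing strain has slowed. Long passage or warm spells can select for weaker expression. Compare it with your earlier records and replace it from an early freeze if it has drifted.
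5. Consider the genetic background. Integration by irradiation can introduce other mutations, so outcross four to six times if this has not been done, retaining the temperature-sensitive smg-1 allele if your system uses it.

The quickest experiment is one blinded run of the new line, your current strain and a fresh thaw recovered for three generations, with three plates of about 50 worms each. Include a control without Aβ, and begin scoring about four hours before the earliest onset you have seen.

If the difference is reproducible and tracks expression or marker, the line is fine to use with its own baseline and an earlier scoring window. Compare constructs only between lines sharing a marker. If you need matching timing, another independent integrant with your existing strain's marker is the best option. Slightly cooler induction can also slow paralysis, but needs its own calibration.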